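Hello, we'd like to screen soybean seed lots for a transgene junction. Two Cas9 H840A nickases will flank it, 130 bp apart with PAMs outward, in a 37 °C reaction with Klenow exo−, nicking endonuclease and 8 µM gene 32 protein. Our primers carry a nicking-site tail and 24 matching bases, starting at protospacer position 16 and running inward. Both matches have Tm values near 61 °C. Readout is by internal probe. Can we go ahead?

Your two primers depend on each other's products, and each product has to grow toward a site with a protein clamped on it. Wherever a polymerase can't clear its track, it leaves a shorter template than the map suggests. A primer may therefore bind the original DNA well and the copy hardly at all.

Of your 24 bases, 16 lie within the Cas9 R-loop. Klenow apparently halts at that complex's inner border, so only the last eight find partners on a first-round strand. Such a duplex melts far below 61 °C, even before gene 32 protein weakens it. Expect poor or absent exponential amplification, with transgenic lots passing as clean.

Please lengthen the 3′ ends first. Enter only the bases beyond protospacer position 1 into a nearest-neighbor calculator, and add more until the result passes 50 °C, the empirical requirement for this system. You should end up with roughly 30–40 target-binding bases per primer. The flap portion tolerates a wide range of Tm values and can stay. Then confirm that known transgenic DNA gives a signal, and that omitting Cas9 abolishes it, before screening any lots.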